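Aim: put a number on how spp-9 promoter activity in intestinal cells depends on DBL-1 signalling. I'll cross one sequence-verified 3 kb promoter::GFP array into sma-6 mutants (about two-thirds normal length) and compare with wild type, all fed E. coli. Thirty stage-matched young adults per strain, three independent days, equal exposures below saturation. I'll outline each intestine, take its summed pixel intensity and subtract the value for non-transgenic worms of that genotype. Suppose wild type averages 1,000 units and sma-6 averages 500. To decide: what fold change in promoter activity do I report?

Summed fluorescence approximates the total amount of GFP in the outlined tissue. Treating it as promoter activity works for cells or animals of similar size and biosynthetic capacity. These strains do not meet that condition, because a smaller intestine generally makes and holds less protein even when a particular promoter is regulated identically. Subtracting non-transgenic values removes autofluorescence but leaves this size dependence intact.

The effect is large enough to account for the whole result. As a rough estimate, an intestine two-thirds as long with unchanged width has 0.67 times the volume. If width and depth shrink in proportion, it has about 0.30 times the volume. An unchanged GFP concentration would then give about 300 to 670 units in sma-6, a range that includes the observed 500. Equivalently, the mutant's GFP concentration could be anywhere from about 0.75 to 1.7 times wild type. Since sma-6 worms are also somewhat thinner, an unchanged or increased concentration is quite plausible, and an increase would fit the known repression of spp-9 by DBL-1 signalling.

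Mean intensity over the outline is only a partial remedy, because widefield brightness still depends on tissue thickness. Using the same array controls its sequence and approximate copy number, but does not correct for the output of smaller cells.

No fold change in promoter activity can be reported from these numbers, and in particular they do not show a twofold decrease. They show only that total intestinal GFP is halved. Measure background-corrected GFP per intestinal volume from confocal stacks, preferably relative to a second-colour intestinal reporter verified to be insensitive to DBL-1. Report that mutant-to-wild-type ratio, and confirm its direction by qPCR of endogenous spp-9 against stable intestinal reference transcripts.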